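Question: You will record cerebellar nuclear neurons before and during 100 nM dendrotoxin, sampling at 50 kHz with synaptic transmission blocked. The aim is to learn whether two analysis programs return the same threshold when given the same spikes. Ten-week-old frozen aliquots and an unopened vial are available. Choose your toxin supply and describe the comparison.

Model answer: One supply has spent weeks in storage, during which a substance can dwindle unnoticed. Residues of the drug metronidazole, for example, decline in refrigerated eggs by an unknown route, so late tests read low. Frozen dendrotoxin may likewise weaken, erasing a threshold shift of only 1.5 to 4 mV. A claim that Kv1 channels contribute little would therefore need verified toxin, especially beyond about four weeks, and matched interspike voltages.

That error requires a conclusion that rests on the channels being blocked. Here both programs receive identical spikes, so any disagreement comes from the software, however potent the toxin is.

Use the existing aliquots. Average at least 50 peak-aligned spikes per condition, give both programs the same averages, and set each to read threshold at 10 V/s. Report the mean and spread of their paired differences.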